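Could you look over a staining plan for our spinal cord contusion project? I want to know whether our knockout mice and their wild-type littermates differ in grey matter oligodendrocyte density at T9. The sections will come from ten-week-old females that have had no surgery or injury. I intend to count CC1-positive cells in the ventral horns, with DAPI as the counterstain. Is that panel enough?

Yes, CC1 and DAPI will do. The time to worry about CC1 is in freshly injured cord: a day after contusion, it also gives a signal in grey matter neurons close to the lesion. That signal follows injury, and your animals are uninjured, so no extra identity marker is needed.

Take matched T9 sections, stain both genotypes together with your routine controls, and keep imaging settings constant. Count CC1-positive cell bodies blind to genotype, divide by the area sampled, and compare the groups using one mean density per mouse.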